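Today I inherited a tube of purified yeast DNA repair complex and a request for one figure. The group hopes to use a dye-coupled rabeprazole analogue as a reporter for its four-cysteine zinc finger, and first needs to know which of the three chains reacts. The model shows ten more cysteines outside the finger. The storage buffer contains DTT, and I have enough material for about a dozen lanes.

The linkage will be a disulfide, so I must desalt away the DTT and avoid chelators too. That still leaves the protein's own thiols, plus any finger ligands liberated after reaction. They could knock the dye off or shuttle it onto another chain, and I couldn't repair that afterwards.

So I need N-ethylmaleimide (NEM) in there before the probe, and it has to stay. The zinc should mostly shelter its four cysteines from capping without preventing probe capture.

I can't assume the gain will be large, as the supporting evidence is only qualitative. I'll set up 0, 1, 10 and 50 mM fresh NEM at pH 7.5 for 10 minutes at room temperature. Each tube then gets 1 µM probe for 2.5 minutes, followed at once by non-reducing sample buffer. I'll keep the smallest dose giving a tight, selective band.

I also want a thioether-probe lane and a lane reduced after labelling, both of which should be blank. For finger survival, I'll check intact masses after NEM alone, expecting about ten 125 Da additions across the chains. My legend will claim identity only, since some fingers may be lost.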